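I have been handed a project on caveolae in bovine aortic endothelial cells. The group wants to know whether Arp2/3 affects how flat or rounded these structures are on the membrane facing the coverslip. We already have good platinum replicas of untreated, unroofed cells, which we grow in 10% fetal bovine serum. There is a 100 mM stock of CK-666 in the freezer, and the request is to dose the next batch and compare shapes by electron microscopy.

What would I conclude if the caveolae looked unchanged? Very little, if I had dosed them in growth medium. Branched actin stays plentiful under CK-666 when serum is at 2–10%, so I could dismiss Arp2/3 without ever having removed its networks. Bringing the serum down is my first priority.

I will put attached cells in DMEM with 0.1% serum for about 18 hours. Next come 4 hours at 37°C, without added CO₂, in L-15 with 0.1% serum and 200 µM drug, which is 4 µL of stock in 2 mL.

Starvation alters clathrin lattices and might alter caveolae too. I therefore need coverslips taken through the same media with 0.2% DMSO as my reference, and others kept in 10% serum to show what starving does.

Harvesting has to be fast, as half a minute in warm, drug-free growth medium can bring branches back. I will have ice-cold buffer waiting, made of 100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Each coverslip gets a one-second sonication in it and goes directly into 2% glutaraldehyde.

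These conditions rest on qualitative observations around clathrin, so I cannot take them on trust here. In all three sets of replicas, I will score the fraction of caveolae touching branched networks, and do the same for nearby clathrin lattices as a benchmark. I want networks in the controls and only occasional small ones after treatment. Leftover unbranched filaments are expected. Only then will I classify and measure caveolae, and if branching is still common, I will call unchanged shapes inconclusive.

Should the cells lift off, I will skip the overnight step and try 100 µM for 4 hours in 0.1% serum. If they cannot manage low serum at all, I will keep the serum and describe the inhibition as partial. My conclusions will cover only the attached membrane.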